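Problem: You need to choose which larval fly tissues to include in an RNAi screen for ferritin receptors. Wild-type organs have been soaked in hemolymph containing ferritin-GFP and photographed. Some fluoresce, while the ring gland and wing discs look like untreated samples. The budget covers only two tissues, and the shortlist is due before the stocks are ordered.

Shortlisting by brightness could discard a tissue that depends on ferritin. Its cages carry roughly a thousandfold less label per iron atom than tagged transferrin, and GFP may hinder binding. Choose by rescue instead. Make each tissue iron-starved while preserving trafficking, using AGBE knockdown for the prothoracic gland. Add untagged hemolymph and check whether starvation markers, here red fluorescence and Alas transcript, fall below medium-only levels. Prioritize tissues whose rescue requires iron-fed donors, persists without transferrin, and is not reproduced by free iron. This evidence is indirect, so check with purified ferritin before screening.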